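Dear colleague,

Watching fly larvae linger in food laced with Erwinia bacteria on plain agar, you might call them indifferent. Yet they soon leave the same food on nutrient agar. The bacteria probably need fresh nutrients to make their repellent. A background chosen for its bareness can erase a real response, and every replicate will agree. That brings me to your plan.

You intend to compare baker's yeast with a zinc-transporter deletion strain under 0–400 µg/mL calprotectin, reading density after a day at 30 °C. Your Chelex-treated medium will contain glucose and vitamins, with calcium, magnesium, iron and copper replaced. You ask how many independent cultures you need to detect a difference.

That depends on the gap, and your background is also a bare one. An ability shows only when everything else it relies on is available. Your medium resembles the plain agar, and wildtype the underfed bacteria: it may lack manganese, which you omit and calprotectin sequesters alongside zinc. Both strains could then grow badly, and extra cultures would merely make you confident that the transporter is dispensable. Such masking can occur in Acinetobacter, though accounts conflict, so treat it as a possibility to check in yeast.

General enrichment won't serve you, because it would return zinc. Instead, build the main series around 25 µM final manganese with no added zinc. Pilot it for tolerance, beside series with neither metal, 25 µM zinc, and both. Look for a mutant that trails with manganese alone and recovers with zinc. Then calculate your replicates from the difference and scatter in the manganese-only series.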